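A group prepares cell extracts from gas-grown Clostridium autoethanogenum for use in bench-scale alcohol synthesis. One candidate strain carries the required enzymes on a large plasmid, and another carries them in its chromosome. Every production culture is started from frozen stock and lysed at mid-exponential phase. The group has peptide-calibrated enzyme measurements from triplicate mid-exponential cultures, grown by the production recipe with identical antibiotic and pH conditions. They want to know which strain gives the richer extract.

The right sampling time follows from when the enzymes are needed. Let E(t) be pathway abundance per unit of soluble protein at culture age t. Synthesis adds to the enzyme pool, while degradation and the accumulation of other proteins reduce its share. For a sample taken at time s and a use at time u,

E(u) = E(s) × R,

where R is the factor by which abundance changes between those times. For strains A and B,

E_A(u) / E_B(u) = [E_A(s) / E_B(s)] × [R_A / R_B].

The measured ratio therefore represents the useful ratio whenever the two R values are equal.

They may be unequal when living cells go on producing into stationary phase. Plasmid expression can weaken despite selection while chromosomal expression persists or increases, and a lone sample is then better taken at the start of the plateau.

Here, production cells are lysed at mid-exponential phase, exactly where they were measured. Thus u = s, both R values equal one, and the usual comparison is valid. It proceeds as follows.

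1. Use the existing triplicates, whose growth conditions already match each other and production.
2. Express each enzyme as nanograms per microgram of soluble protein, using the peptide calibration.
3. Add the enzymes within each operon and across the pathway for every replicate. Dividing the total by ten gives its percentage of soluble protein.
4. Calculate the mean and spread for each strain, and take the ratio of the means.
5. Prefer the strain with the higher total, provided the difference is convincing against replicate variation and no operon is poorly represented.
6. Run the intended reaction with equal amounts of extract protein. Abundance does not guarantee activity, so let alcohol output decide any disagreement.

No stationary-phase harvest is needed, because the production cultures never reach that state.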